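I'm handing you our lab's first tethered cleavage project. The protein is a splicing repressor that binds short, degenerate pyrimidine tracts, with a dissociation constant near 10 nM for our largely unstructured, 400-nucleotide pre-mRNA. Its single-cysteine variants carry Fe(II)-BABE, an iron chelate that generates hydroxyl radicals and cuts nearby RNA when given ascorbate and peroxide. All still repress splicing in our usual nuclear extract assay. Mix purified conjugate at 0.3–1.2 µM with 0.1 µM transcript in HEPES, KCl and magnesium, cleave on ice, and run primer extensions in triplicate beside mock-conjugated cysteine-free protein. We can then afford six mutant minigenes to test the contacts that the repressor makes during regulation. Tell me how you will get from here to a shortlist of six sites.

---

The straightforward route would be to rank reproducible cleavages and mutate the strongest six. That works only if a site unused during regulation would fail to give the same signal.

Reverse transcriptase stops and background RNA breakage should appear in the mock lanes. Gross damage to the protein is unlikely because the variants still repress. RNA folding could bring distant sequence near the iron, but this is a lesser concern in a largely unstructured transcript.

Occupancy is harder to dismiss. The protein would be at 30 to 120 times its dissociation constant, with three to twelve molecules per RNA. Short, degenerate pyrimidine tracts will probably occur many times in 400 nucleotides. After the best site fills, roughly 0.2 to 1.1 µM protein remains available, enough to load tracts binding tenfold more weakly or worse. These would give sharp, reproducible, conjugate-dependent cuts. Intensity would then largely reflect probe geometry, and triplicates would confirm incidental sites as faithfully as regulatory ones.

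Lowering the protein would identify the tightest sites on naked RNA, but these need not be the functional ones. In extract, other proteins compete for the transcript, notably U2AF, which is known to bind the polypyrimidine tract, and partners may stabilise weaker contacts. The existing repression assay shows that the variants can work without showing where they sit. There is therefore a serious risk of spending the minigenes on binding peculiar to the purified mixture.

The deciding map should be made in nuclear extract under splicing conditions, at the lowest conjugate concentration that clearly represses, beside the cysteine-free mock. Because glycerol scavenges hydroxyl radicals, the extract should first be dialysed into glycerol-free buffer, with the repressing dose established in that preparation. Signal may still be weak, so success is plausible but not assured.

Reproducible cuts will then be grouped by neighbouring pyrimidine tract, since cleavage marks proximity to the iron. The six minigenes go to tracts whose cleavage appears as repression sets in, favouring those supported by several cysteine positions. Sites seen only with purified components do not qualify.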